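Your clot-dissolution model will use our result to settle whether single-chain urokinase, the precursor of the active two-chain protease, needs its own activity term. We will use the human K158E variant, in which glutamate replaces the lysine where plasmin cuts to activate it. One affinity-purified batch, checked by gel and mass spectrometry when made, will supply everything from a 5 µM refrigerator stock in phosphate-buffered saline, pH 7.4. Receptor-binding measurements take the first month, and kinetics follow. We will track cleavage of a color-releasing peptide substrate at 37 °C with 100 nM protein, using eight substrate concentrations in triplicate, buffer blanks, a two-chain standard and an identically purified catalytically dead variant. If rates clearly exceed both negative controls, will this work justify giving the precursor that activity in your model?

Any intrinsic activity of single-chain urokinase is a small fraction of the two-chain enzyme's, well under one percent on peptide substrates. At 100 nM protein, just 0.1 to 0.5 nM of activated enzyme could therefore supply the whole signal. A gel or routine mass spectrum could miss that amount, and these checks describe the batch a month before the kinetics.

Meanwhile, the stock sits unfrozen at 5 µM and neutral pH, where trace proteases can keep working. K158E blocks the normal plasmin cleavage, but the bond after residue 158 still exists. A contaminating protease that accepts glutamate could expose the same isoleucine terminus that organizes the active site. Nearby cuts give largely inactive products, though subsequent trimming could activate them. Conversion of only 0.01 percent per day would reach 0.3 percent in a month. I cannot say it will happen, but very little is needed.

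Would the controls reveal it? Buffer blanks dispose of spontaneous substrate hydrolysis, and the dead variant reasonably covers a copurifying enzyme that cuts the substrate directly. However, the dead variant stays dead when clipped, whereas clipped K158E can become fully active. Both controls could thus be clean despite a misleading signal. Eight concentrations in triplicate would describe the contaminating enzyme precisely, and a Michaelis constant matching the two-chain standard would be suspicious without settling anything.

Activation during the assay concerns me less, since it would bend the progress curves upward. Enzyme formed in the refrigerator would give convincing straight lines.

As planned, this would not justify an activity term in my model. I am sure of the ambiguity, though unsure how much conversion will occur. I would freeze single-use kinetics aliquots immediately after purification. Just before measuring, I would briefly treat them with an irreversible inhibitor that preferentially kills two-chain urokinase, then remove it, using conditions that eliminate a deliberate two-chain spike. Activity surviving that treatment would earn the precursor its own term.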